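A fly neurobiologist would expect failing nerves to have shorter branches. In ageing mutants that fly poorly, however, branches on the flight muscles often hold their length or grow while their synapses deteriorate. The usual stain outlines nerve membrane regardless of whether it carries intact synapses.

Parasitologists meet a similar trap when they count motionless liver flukes as killed. Paralysed flukes can keep sound membranes and working enzymes for days, so stillness overstates a drug's success. Both fields risk accepting a visible sign that is easier to obtain than the outcome they care about.

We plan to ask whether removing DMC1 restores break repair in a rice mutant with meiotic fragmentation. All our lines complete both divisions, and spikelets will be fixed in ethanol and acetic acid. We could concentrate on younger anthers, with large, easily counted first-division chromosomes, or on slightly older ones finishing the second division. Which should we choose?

The younger material shows only an outline, and an outline can survive the failure of what lies within it. A univalent corresponds to the stained branch or still fluke, and continuous DNA to the working synapse or actual death. We could therefore credit the double mutant with repair that never happened.

Here the remedy is a later stage, where the other cases need another stain. In Arabidopsis, whole-looking univalents can shed fragments once sisters separate, probably because cohesion had held them. Rice may behave likewise, so choose the older anthers.

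1. Score about 50 cells per genotype at anaphase II to early telophase II, from several plants. Exclude metaphase II, when sisters remain joined.
2. Record fragments and bridges in wild type, both single mutants and the double.
3. Require evidence that breaks form, and fragmentation near the *dmc1* level, before reporting repair.
4. Check seed set against *dmc1*, remembering that this cannot discriminate if both single mutants are sterile.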